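A yeast microscopist might reasonably take a brighter nucleus to mean more trimming of broken DNA, since the stained protein, RPA, coats the exposed strands. However, RPA also gathers in clumps of unknown nature, even in mutants incapable of trimming. Even if a brighter strain really did trim more, extra clumps could exaggerate the difference.

The general difficulty is that a sum can include something foreign to its label, and still move in the expected direction.

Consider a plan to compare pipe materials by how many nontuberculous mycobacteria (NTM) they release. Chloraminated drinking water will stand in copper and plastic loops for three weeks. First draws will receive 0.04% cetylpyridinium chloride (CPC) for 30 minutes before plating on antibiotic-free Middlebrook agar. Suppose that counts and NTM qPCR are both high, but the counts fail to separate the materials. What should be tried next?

Before adding loops, ask what is being summed. Incomplete selection lets unwanted organisms into the count, much as a nuclear outline admits clumps. Here they would inflate the NTM estimate and could bury a real difference between materials. Agreement with qPCR is no defence, because standing water can favour both groups.

CPC followed by antibiotic-free plating can lose its selectivity when background is high. Stagnant first draws may then give less than 10% confirmed NTM, whereas cleaner water gives 75% or more.

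Repeat with first-draw and fully flushed samples, adding heterotrophic plate counts. Roughly 4,000 CFU/mL signals trouble and under 200 is reassuring, although neither is a validated threshold. Clumps can be scored by appearance, but colonies need identification, so take at least 10% at random for MALDI-TOF. A hypothetical 6,000 CFU/L, with three NTM among 60 isolates analyzed, becomes 300 CFU/L. Make that calculation separately for every sample, and then compare the materials.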